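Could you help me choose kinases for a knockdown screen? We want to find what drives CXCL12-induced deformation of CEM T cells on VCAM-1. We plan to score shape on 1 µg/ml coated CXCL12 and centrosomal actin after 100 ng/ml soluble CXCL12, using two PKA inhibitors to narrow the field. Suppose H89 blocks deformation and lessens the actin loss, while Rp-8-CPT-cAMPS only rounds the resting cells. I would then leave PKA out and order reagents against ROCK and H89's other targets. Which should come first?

Keep PKA on the list. It contributes to CXCL12-induced deformation in CEM cells, yet Rp-8-CPT-cAMPS spares both of your readouts at those chemokine doses. With three- to fourfold less CXCL12, it partly inhibits both. Extra cAMP from strong stimulation may outcompete the antagonist, although that explanation is unproven. A screen based on the full-dose result would omit a kinase that matters, so run this before ordering.

1. Pretreat cells for 30 minutes with vehicle or 200 µM Rp-8-CPT-cAMPS. Hold that concentration throughout, and include H89 at 10 µM for 30 minutes for comparison.

2. For deformation, put each group on VCAM-1 with 0, 0.3 or 1 µg/ml coated CXCL12. For centrosomal actin, give 0, 25 or 100 ng/ml soluble CXCL12. Read both at five minutes. The low dose is the essential addition.

3. Calculate each response as the stimulated value minus the unstimulated value for the same pretreatment. The antagonist rounds resting cells and raises their centrosomal actin, so comparing endpoints alone would confuse a different starting point with inhibition.

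4. Count inhibition only if that change is smaller with antagonist while vehicle cells still respond clearly. Expect a partial effect at the low dose. Centrosomal actin can still fall in treated cells while staying above the untreated resting level.

5. Confirm with Ht31, which disrupts PKA anchoring without competing with cAMP. At 20 µM for one hour, it prevents deformation at full CXCL12, whereas the control peptide Ht31-P does not.

6. If you want to follow the signal itself, image TEpacVV for cAMP and ExRaiAKAR2 for PKA every ten seconds. Despite CXCR4's Gi coupling, both begin rising within about half a minute.

Build the screen with PKA included, and give H89's other targets priority for any response that persists while PKA is demonstrably suppressed.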